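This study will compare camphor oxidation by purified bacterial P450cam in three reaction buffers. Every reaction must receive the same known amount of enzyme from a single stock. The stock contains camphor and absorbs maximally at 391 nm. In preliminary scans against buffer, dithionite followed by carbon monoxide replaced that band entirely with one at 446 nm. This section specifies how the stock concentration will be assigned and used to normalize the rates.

The concentration will be assigned by the standard CO difference assay.

That assay counts only heme that has been reduced and has bound CO. It therefore reads low for an enzyme such as CYP11B1, which dithionite reduces only partly even with saturating substrate. That enzyme calls for 5 mM Cymal-5 in place of substrate, or for measurement of the substrate-saturated ferric form at 393 nm. The warning sign is a ferric band that survives in the absolute spectrum after dithionite and CO. Our stock loses its 391 nm band entirely, so there is no unreduced population to recover and the ordinary procedure applies.

1. We will dilute the stock to roughly 1 µM in potassium phosphate buffer at pH 7.4 containing camphor, and record the dilution factor.
2. We will blank a 1 cm cuvette with the same buffer and scan the sample from 350 to 500 nm.
3. We will add a few grains of fresh sodium dithionite, mix gently and save the reduced spectrum once it is steady.
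4. We will bubble CO slowly through the sample in a fume hood and repeat the scan until the peak is maximal. Any 420 nm feature will be noted as possible inactive enzyme.
5. We will subtract the reduced spectrum from the final spectrum.
6. We will calculate the stock concentration in µM as (ΔA450 − ΔA490) × dilution factor / 0.091.
7. We will perform the measurement on three independent dilutions and report the mean and standard deviation.

Each product formation rate, in µM per minute, will be divided by the enzyme concentration in that reaction to give turnover per minute. The same stock value will serve for all three buffers. No detergent will be added for quantification, and no correction for reduction will be applied.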